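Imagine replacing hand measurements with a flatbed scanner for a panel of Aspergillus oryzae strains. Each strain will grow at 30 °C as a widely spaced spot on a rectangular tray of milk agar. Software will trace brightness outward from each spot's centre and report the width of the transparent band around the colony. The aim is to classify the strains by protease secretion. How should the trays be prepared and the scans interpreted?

Each brightness profile arises from two processes. Protease clears the milk out to a radius R, while mycelium covers the agar out to a radius r. The scanner detects only exposed clearing, so the band width is

w = max(0, R − r).

It follows that every R at or below r gives the same answer of zero. A. oryzae does grow over its halo at 30 °C, so a scan taken straight from the incubator can underrate or miss a producer, just as a ruler can. Finer pixels cannot remove this ambiguity.

To read R, we need it to exceed r. Holding cultures in the cold is a workable way to reach that condition. Presumably r stops increasing while secreted enzyme keeps extending R, but this mechanism is untested. Late release from older mycelium may contribute, so the final R cannot be assigned to the warm period alone.

These considerations lead to the following procedure.

1. Pour Czapek-Dox agar with 1% skim milk instead of sodium nitrate, since weak producers can fail to clear when nitrate is present.
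2. Spot 1,000 conidia per strain in replicate. Include a known producer and an uninoculated tray.
3. Incubate for 3 days at 30 °C, scanning on days 2 and 3, and mark the colony boundaries.
4. Keep all trays at 4 °C for 7 days, then rescan with identical settings.
5. Export colony diameter, 2r, and visible clearing diameter, 2R, along with w.
6. Check important zeros and differences against culture supernatants.

The output supports qualitative separation of related strains whose activities differ severalfold. Finer discrimination is unestablished, as is an advantage over earlier scans or other hold lengths. Comparing your successive scans reveals whether the hold helps, without revealing why.

If r keeps increasing in the cold or the known producer fails to clear, classify by supernatant activity. Otherwise, if any band becomes readable only after chilling, classify every strain from the day 10 scan.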